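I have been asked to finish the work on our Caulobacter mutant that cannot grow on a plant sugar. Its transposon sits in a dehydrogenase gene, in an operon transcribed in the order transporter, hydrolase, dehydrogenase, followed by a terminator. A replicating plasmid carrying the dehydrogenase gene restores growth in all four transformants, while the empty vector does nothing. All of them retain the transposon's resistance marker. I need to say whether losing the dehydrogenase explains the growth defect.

What else could this plasmid have put back? It shares sequence with the chromosome, so the two could recombine. That would matter if the transposon had silenced later genes in the same transcript. A crossover just beyond the insertion could then place the plasmid's promoter ahead of those genes, and I might credit the dehydrogenase with their work. In such a strain I would want downstream expression and locus structure checked in the rescued clones.

Here, though, the dehydrogenase gene comes last, and then the transcript ends. There are no later genes for the transposon to silence or for a crossover to switch back on. Even if recombination repaired the locus in some cells, the function regained would be that of the gene I am testing.

The ordinary reading therefore holds. The empty vector accounts for the backbone and the antibiotic selection, and rescue argues against an unrelated mutation elsewhere. I will plot the growth data with the gene map alongside and report that loss of the dehydrogenase causes the defect.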